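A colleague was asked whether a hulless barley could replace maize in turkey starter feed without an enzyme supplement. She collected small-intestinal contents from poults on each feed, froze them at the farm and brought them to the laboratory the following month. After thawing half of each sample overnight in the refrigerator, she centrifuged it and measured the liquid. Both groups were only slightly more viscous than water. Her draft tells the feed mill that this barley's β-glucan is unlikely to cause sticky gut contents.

Sending this draft could clear a barley that thickens gut contents considerably. Once digesta has been frozen, samples rich in β-glucan can look just as watery as controls. The likely reason is that the polymer forms aggregates which a cold thaw leaves undissolved. She needs a heated measurement before reporting no effect.

She should thaw and mix the remaining material, set some aside whole, and centrifuge the rest for 10 minutes at 12,000 × g. Each supernatant is then split. One portion stays unheated, while the other spends 10 minutes at 80°C in a sealed tube before being mixed and cooled. The maize samples need identical handling, because control viscosity may rise about twofold and that increase would otherwise be blamed on barley.

Both portions must be read under matching conditions, for example 129 s⁻¹ and 20°C, which gives higher values than body temperature. Her cone should allow for an increase of a hundredfold or more. The report should show both sets of readings and give the barley effect as heated barley minus heated maize. Log-transformed data or a gamma model with a log link will handle the spread.

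Evidence for this approach is limited and comes from pigs, so three precautions are sensible, though untested. First, she should pilot heating the whole digesta against heating the supernatant and adopt one order throughout. An early spin may remove aggregates, while early heating may release polymer the bird never dissolved. Second, she should see whether lichenase brings a heated, cooled aliquot toward the maize value, which would implicate β-glucan. Third, if more poults are available, she should measure a few samples fresh and after freezing, with and without heat. Recovery is each stored reading divided by its fresh reading.

The mill should be told that heated values show the liquid's recoverable thickening capacity. Estimating viscosity inside the bird calls for fresh, unheated samples.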